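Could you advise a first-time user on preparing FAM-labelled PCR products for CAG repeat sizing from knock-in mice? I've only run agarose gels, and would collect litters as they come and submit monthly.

Freeze ear clips or DNA as litters arrive, then do one PCR batch just before each monthly submission. DNA stores well, whereas refrigerated products can develop split peaks from leftover polymerase activity.

- Ask the facility about plate format and whether they add formamide and size standard. LIZ 500 suits products up to about 450 bases, and longer ones need LIZ 600 or 1200.
- Use your line's established protocol with one FAM-labelled primer, protected from light. Typical conditions are 20 to 50 ng DNA, a GC enhancer such as 1 M betaine, and 30 to 35 cycles.
- Include water, wild-type DNA and the same known-repeat reference every time.
- Check a few products on agarose, then try 1:10, 1:30 and 1:100 dilutions, since capillaries overload easily.
- If preparing the plate yourself, mix 1 µl with 9 µl Hi-Di formamide and 0.3 µl standard on the run day. Heat at 95 °C for three minutes, then chill on ice.
- Freeze any waiting products at -20 °C in foil.

Expect a cluster of peaks three bases apart, which is normal stutter. Call the tallest and count repeats relative to your reference, because CAG products run shorter than their true length. Sample the same tissue at the same age, as repeats can expand over a mouse's life.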